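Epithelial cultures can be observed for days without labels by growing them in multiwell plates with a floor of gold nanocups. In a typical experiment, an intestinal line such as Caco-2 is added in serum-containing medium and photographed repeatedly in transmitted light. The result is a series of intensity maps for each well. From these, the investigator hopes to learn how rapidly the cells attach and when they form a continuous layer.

Since sensitivity fades with distance from the metal, leaving the gold bare seems sensible. In practice, a thin adhesive film costs little sensitivity and brings much more of each cell within range. For Caco-2, cationic polyethyleneimine (PEI) typically yields firmer attachment and larger signals than serum-exposed gold, poly-L-lysine or collagen IV. Density also matters: 20,000 cells per well gives a stable signal, whereas 5,000–10,000 gives a sparse one.

Wells and blanks are incubated with 50 µL of sterile 100 µg/mL PEI for two hours at 37°C, then washed twice with sterile water to remove the toxic excess. A baseline is taken in warm medium, which is exchanged for 100 µL containing the cells. Images are captured every 15 minutes for 72 hours. Mean cell-free background is subtracted in the channel most sensitive to sucrose, and staining confirms final coverage.

The evidence is narrow and laboratories disagree, so each new plate or cell line calls for a coating comparison and titrations of PEI and cell number. Studies of matrix-specific adhesion still require a matrix coating.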